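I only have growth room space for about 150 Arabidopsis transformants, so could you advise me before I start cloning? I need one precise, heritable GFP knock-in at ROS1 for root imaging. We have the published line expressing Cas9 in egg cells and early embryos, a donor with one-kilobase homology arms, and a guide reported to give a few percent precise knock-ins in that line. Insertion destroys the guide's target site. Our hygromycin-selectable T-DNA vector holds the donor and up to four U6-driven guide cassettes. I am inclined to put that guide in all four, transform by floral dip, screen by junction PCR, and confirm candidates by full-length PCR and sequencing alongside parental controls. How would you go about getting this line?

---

At a precise knock-in rate of two to three percent, 150 independent transformants should yield about three to five events, with roughly a one to five percent chance of none. The space is therefore adequate, provided the reported rate carries over and the plants really contain the donor.

Cas9 keeps cutting until repair alters its target. A correct insertion destroys the site, so recutting is no threat. More often, end joining leaves a small indel that makes the allele resistant to the guide, but that loss is already included in the reported rate. Four identical guides do not provide four chances, because one indel blocks them all. Extra copies help only if guide supply is limiting, and they add direct repeats that can recombine during cloning or encourage silencing. There is little reason to accept that complication.

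Selection is the more serious issue. The Cas9 parent already carries a T-DNA and passes its resistance marker to its offspring. The commonly used egg cell and early embryo line, DD45-driven Cas9, is hygromycin resistant. If that is the line in hand, seedlings will survive hygromycin whether or not they received the donor. Floral dip typically transforms around one percent of seeds, so 150 survivors might include only one or two true transformants and very probably no knock-in.

Junction PCR can also mislead, since randomly integrated donor can support template switching, and some repair events are precise at only one end. The planned full-length PCR and sequencing, with primers outside both arms, resolve this, and recovery in the next generation establishes inheritance.

The recommended construct is the donor with one copy of the validated guide, in a vector carrying a marker the parent lacks, such as Basta resistance. The hygromycin clash is likely, though unconfirmed for this stock, so sow parental seed on both agents before cloning. Then dip, select 150 transformants and screen as proposed, with a good chance of obtaining the line.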